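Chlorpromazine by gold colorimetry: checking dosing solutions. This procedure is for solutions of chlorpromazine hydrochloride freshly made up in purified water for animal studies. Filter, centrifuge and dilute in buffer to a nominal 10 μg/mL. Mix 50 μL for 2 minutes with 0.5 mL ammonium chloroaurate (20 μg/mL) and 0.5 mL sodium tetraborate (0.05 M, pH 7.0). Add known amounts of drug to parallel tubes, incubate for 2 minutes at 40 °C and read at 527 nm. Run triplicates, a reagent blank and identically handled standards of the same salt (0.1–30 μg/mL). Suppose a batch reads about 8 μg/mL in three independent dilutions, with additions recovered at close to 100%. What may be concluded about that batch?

Colour here depends on reduction of the gold salt, so other reductants, such as ascorbate, urate or sugars, could in principle be counted as drug. A fresh solution in purified water has no source of these, however, and the blank covers the reagents. Extra colour would also raise the result, whereas this one is low. Full recovery of the additions argues against suppression of the response.

Chlorpromazine can also adsorb to filters and tubes, and additions made afterwards would not reveal that loss. To explain the result, though, the sample would have to lose a fifth more than the identically handled standards. It is filtered before dilution, when binding sites are most readily saturated, so its fractional loss should be no greater than theirs. Using the same salt for the standards also removes any salt-to-base discrepancy, and agreement among three independent dilutions makes a single pipetting slip unlikely.

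The batch can reasonably be taken to contain about 80% of its intended chlorpromazine hydrochloride concentration, and would underdose animals by about 20%. The assay does not identify the cause, so the weighing, dissolution and make-up volume should be checked, and the batch remade and assayed before use.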